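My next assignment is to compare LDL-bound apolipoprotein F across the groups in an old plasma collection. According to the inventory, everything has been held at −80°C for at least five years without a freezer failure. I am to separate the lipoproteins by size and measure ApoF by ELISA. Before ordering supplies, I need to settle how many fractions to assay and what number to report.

I should budget for every fraction from just before LDL through the far side of albumin. Even a reliable freezer lets ApoF drift off LDL, and by now most of that protein will elute around 96 kDa. Saving plates by testing only LDL would leave me comparing traces.

Can I tell where the displaced protein came from? The other pool, an HDL-associated complex of 470 kDa, appears to survive storage, which leaves LDL as the source. **The number to report is therefore the ApoF still on LDL plus the ApoF at 96 kDa.**

Cholesterol will mark LDL for me, and standards will mark the smaller peak. I will cut the ApoF curve at its low points, sum concentration times volume over those two peaks only, and divide by the volume of plasma loaded.

I must label this a reconstruction and balance the groups for freezer time. Since it has not been widely tested, I want to see about 90% recovery or better across all three peaks, and no 96 kDa peak in newly drawn plasma.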